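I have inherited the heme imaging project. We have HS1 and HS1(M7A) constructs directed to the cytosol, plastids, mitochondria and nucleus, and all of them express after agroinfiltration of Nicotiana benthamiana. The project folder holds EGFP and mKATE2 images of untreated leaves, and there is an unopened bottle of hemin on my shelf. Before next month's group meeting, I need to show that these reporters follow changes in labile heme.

Each image pair records how much EGFP has been quenched by bound heme, with mKATE2 as the reference. More labile heme therefore means a lower green-to-red ratio, but only heme that reaches the sensor counts.

That makes the bottle a poor starting point. Soaking discs in hemin without surfactant can leave even the cytosolic ratio unchanged, probably because little gets in. I could end up discarding good constructs. I will make the leaf change its own heme synthesis instead.

1. I will cut discs from leaves of equal age on several plants, since young leaves have more labile heme, particularly in plastids.
2. To raise heme, I will supply the precursor 5-aminolevulinic acid (ALA) at 0, 0.5, 1 and 2 mM in 20 mM Tris, pH 7.4, for about 24 hours in darkness. Ratios should fall with dose.
3. To lower it, I will inhibit ALA synthesis with gabaculine at 0, 125, 250 and 500 µM for 24 hours, going higher if necessary. Ratios should rise.
4. For each region, I will divide summed EGFP by summed mKATE2 and compare that with the mock for the same sensor and compartment.
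5. I will judge both variants in the cytosol, plastids and mitochondria, because nuclei barely respond. HS1 may well be clearer than the lower-affinity M7A.

A construct passes if the treatments move it in opposite directions and its baseline is independent of expression level. I won't demand agreement from extracts, since total heme can stay steady while the labile pool moves, and Agrobacterium adds heme of its own. My slides will show relative changes only.

Results differ between labs, and the uptake explanation is unproven, so I will check a few hemin discs alongside. If only ALA works, I will suspect delivery.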